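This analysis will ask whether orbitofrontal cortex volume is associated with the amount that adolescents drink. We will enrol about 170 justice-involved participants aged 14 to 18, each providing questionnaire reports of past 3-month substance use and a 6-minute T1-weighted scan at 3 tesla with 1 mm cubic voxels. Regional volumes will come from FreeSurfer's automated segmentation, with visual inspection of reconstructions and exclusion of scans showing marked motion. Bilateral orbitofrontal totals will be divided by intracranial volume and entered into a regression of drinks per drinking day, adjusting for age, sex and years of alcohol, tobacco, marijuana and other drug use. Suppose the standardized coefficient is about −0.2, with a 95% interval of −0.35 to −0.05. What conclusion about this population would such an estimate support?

A standardized coefficient of −0.2 means that participants whose orbitofrontal volume, relative to intracranial volume, is one standard deviation smaller report about 0.2 standard deviations more drinks per drinking day, at the same age, sex and years of substance use. The interval excludes zero and spans associations from very slight to moderate.

One consideration is whether automated boundary placement could account for this, since the orbitofrontal cortex lies near the sinuses and its borders are imperfectly segmented. An offset common to all participants would leave the standardized coefficient unchanged, and errors unrelated to drinking would tend to pull it toward zero. To create the association, segmentation would have to underestimate volume selectively in heavier drinkers. Head motion is the most plausible route, but scans with marked motion will be excluded and reconstructions inspected. The measure is also a large bilateral total from 1 mm images, so local boundary errors should be small relative to differences between people. Automated segmentation is adequate for this question, and the estimate will be read at face value.

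Because volume and drinking are measured at one time, the result will not establish direction. Smaller volume could precede heavier drinking, follow from it, or share causes with it, and adjusting for years of use does not separate these possibilities. An effect of this size accounts for roughly 4% of the variance in drinking, which is informative about the group but too little to identify individual heavy drinkers.

We will conclude that, among justice-involved adolescents aged 14 to 18, smaller relative orbitofrontal volume is modestly associated with drinking more per drinking day, after adjustment for age, sex and duration of alcohol and other substance use.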